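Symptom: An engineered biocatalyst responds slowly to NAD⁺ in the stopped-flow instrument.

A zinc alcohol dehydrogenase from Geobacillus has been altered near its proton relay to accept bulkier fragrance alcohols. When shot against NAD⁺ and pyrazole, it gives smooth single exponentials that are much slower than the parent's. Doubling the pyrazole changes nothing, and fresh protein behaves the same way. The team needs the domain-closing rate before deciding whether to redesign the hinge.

Possible cause: The plateau may belong to proton loss and adduct formation in enzyme that has already bound pyrazole. Relay changes can slow this first-order stage, and doubling the ligand leaves it untouched.

Diagnosis: Postpone the redesign and change the trapping ligand. Try trifluoroethanol, which avoids the adduct, and caprate, which also avoids deprotonation. Confirm binding, then monitor tryptophan quenching with 295 nm excitation while varying NAD⁺ and each ligand. Extrapolate to saturation for both parent and variant.

Provided the ligands bind after closure, a hinge defect must give the same closing constants with each. A large slowdown unique to pyrazole points to its chemistry. Since experience with this diagnosis is limited, check whether the slow rate rises with pH and matches proton release, using phenol red at 559 nm in nearly unbuffered solution.

Remedy: Fit all curves from the fastest ligand simultaneously by numerical integration, assigning individual fluorescence factors to the enzyme species. Quote closing and reopening as model-dependent, because trapping may still contribute. If the ligands agree, keep your original assay.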